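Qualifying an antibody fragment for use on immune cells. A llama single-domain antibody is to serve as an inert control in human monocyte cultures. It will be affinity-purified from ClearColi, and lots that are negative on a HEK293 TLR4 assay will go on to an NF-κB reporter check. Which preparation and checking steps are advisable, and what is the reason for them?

Action: Keep a polymyxin B resin step, or use mammalian expression. Reserve untreated antibody, treat a portion, and confirm recovery and binding. Compare both at identical protein concentrations on THP-1 reporters with added TLR4, MD2 and CD14, alongside buffer, ultrapure LPS and lipopeptide.

Reason: ClearColi protein that is TLR4-negative still strongly activates these cells, and the resin strongly reduces the signal. Parental THP-1 reporters respond only weakly, although they detect synthetic TLR2 ligands well. The behavior is established for one cobalt-purified protein and the benefit on one clone, so your antibody needs its own comparison.

The cause is less well known. The same protein made in HEK293 cells is silent, which points to bacterial contaminants, but they are unidentified. TLR2 stimulants may follow lipid IVA onto the resin, although nonspecific sample loss could also explain the drop. Extra CD14 is only a possible reason for the cells' sensitivity.

Decision: If untreated antibody is silent and the controls work, this assay calls for no resin. Otherwise, treat, retest and confirm on your monocytes before releasing the lot.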